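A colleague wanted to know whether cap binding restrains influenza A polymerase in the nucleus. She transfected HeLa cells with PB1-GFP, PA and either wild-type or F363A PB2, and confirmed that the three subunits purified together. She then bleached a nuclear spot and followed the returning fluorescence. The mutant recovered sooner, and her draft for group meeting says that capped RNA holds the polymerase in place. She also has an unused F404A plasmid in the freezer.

The draft's conclusion does not follow, because normal trimer formation says little about host contacts. F363A also loses most of its association with RNA polymerase II (Pol II), which could account for much of its roughly fourfold faster movement. That link is correlative and may not be the whole explanation.

She should purify wild-type, F363A and F404A complexes through tagged PB1, blot for the subunits and endogenous serine-5-phosphorylated Pol II, and compare Pol II per recovered complex across replicates. The isolated Pol II C-terminal domain may miss contacts.

F404A is expected to keep Pol II association and wild-type mobility, though she should confirm both in HeLa cells. However, labs disagree on whether it lacks cap-dependent activity. She must test her own construct against wild type for direct cap binding and cap-dependent transcription. If it remains active, H357A/E361A is a candidate, but its Pol II binding and mobility are untested.

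Only normal recovery of a verified binding-dead mutant would suggest that cap binding is not a major restraint.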